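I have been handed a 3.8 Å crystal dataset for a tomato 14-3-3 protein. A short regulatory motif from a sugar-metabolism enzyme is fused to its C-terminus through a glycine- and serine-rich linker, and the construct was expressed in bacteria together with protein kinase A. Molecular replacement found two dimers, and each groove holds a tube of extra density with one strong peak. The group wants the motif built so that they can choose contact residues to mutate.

Before naming any phosphoserine, I must count my way to it from the folded domain. Copying a known complex would assume both register and direction. The kinase can apparently also phosphorylate a linker serine lying just before the motif's arginines, and that stretch can bind backwards with its phosphate in the usual pocket.

I will list all tail serines and threonines with arginines two or three positions away on either side. In peptide-free maps, I will trace each tether from the conserved C-terminal tryptophan, checking symmetry mates too, and note which end of the groove it enters. A residue n positions later reaches at most about 3.5 × n Å, measured between alpha carbons. A continuous path too short for the intended residues points to the linker, although a short straight-line distance alone could hide a loop.

Then I will refine each feasible candidate identically in both directions, groove by groove, comparing omit density and geometry. Evidence for reversal is thin, so I will request a linker without serine or threonine and see whether the density changes. Until the alternatives separate, I will build only backbone and phosphate and report the ambiguity.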